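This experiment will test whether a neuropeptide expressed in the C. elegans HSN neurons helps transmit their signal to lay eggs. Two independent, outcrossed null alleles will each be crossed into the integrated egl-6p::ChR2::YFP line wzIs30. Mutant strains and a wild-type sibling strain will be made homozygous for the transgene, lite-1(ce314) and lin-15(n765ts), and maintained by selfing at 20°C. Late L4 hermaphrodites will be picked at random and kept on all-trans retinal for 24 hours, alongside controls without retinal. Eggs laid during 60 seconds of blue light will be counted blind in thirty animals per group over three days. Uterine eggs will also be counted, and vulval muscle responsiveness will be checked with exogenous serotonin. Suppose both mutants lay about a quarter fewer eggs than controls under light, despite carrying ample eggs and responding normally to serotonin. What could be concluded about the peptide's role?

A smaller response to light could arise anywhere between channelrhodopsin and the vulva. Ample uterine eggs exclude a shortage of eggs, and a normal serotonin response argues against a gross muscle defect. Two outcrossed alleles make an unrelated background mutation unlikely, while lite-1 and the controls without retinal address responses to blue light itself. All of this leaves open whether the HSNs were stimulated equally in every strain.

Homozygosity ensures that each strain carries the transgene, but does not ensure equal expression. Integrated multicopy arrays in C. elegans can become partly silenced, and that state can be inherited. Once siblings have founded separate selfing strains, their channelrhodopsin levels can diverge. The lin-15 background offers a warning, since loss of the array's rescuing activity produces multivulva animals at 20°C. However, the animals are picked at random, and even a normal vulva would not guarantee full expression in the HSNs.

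Nor would full expression guarantee a healthy neuron. It has been found experimentally with wzIs30 that some homozygotes develop abnormal HSNs, whereas animals with one copy have normal morphology and still lay in response to light. This is a qualitative observation with no established mechanism. If losing the peptide makes HSNs more vulnerable to the transgene, both alleles could lay fewer eggs than the sibling control without any change in transmission. Their uteri would be full and their muscles would respond to serotonin, exactly as described.

The comparison should therefore be repeated with one copy. For each null and the control, transgene-homozygous males should be mated to otherwise identical hermaphrodites without the transgene, and YFP-positive L4 daughters picked for the assay. Fresh crosses are needed each time because selfing restores homozygotes. Each genotype should then be imaged blind for HSN position, processes and vulval synapses, with fluorescence recorded to address silencing. Reduced laying despite normal anatomy and comparable expression would support a signaling role.

The present result shows only that the mutant strains lay fewer eggs under light, and it cannot distinguish a missing signal from a damaged neuron.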